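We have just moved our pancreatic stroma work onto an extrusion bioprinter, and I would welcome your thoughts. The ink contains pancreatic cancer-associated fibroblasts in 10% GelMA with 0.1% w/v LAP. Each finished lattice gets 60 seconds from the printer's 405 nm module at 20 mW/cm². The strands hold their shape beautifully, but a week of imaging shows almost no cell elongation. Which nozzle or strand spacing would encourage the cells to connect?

Find out whether the cells are alive before redesigning the print. A live/dead stain will tell you. Your curing step generates the same radicals as it would in a cast gel, and these are the probable reason that LAP plus light can kill pancreatic stromal cells at routine settings. A different nozzle will not change that chemistry.

The central change is a short N-acetylcysteine (NAC) treatment while the cells are still in the flask. Keep it out of the ink, because scavengers can hamper crosslinking.

1. Make a 1 M aqueous NAC stock (163 mg/mL), neutralized to pH 7 with sodium hydroxide.
2. Dilute it 1:200 into medium, giving 5 mM, for the last two hours before harvest at 37 °C. Resist using more, which may work less well.
3. Give the flask three PBS rinses, then lift and spin down the cells.
4. Mix one million cells per mL into 10% GelMA and LAP made up in complete medium. Try 0.1 mg/mL LAP. Your current ink contains ten times that.
5. Print and cure straight away. Dose is irradiance times seconds, so you now deliver 1,200 mJ/cm². Begin instead with 5.5 mW/cm² for 120 seconds, or 660 mJ/cm², raising LAP or light only as stiffness requires. Culture in standard medium.

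Print with and without pretreatment, since the benefit is partial and is not established for printed constructs, higher LAP levels or cultures beyond a week. Look for branching networks on day 7. Quantify survival with annexin V/propidium iodide cytometry after releasing cells with 3 mg/mL collagenase for 30 minutes, and check ACTA2, CTGF, IL6 and LIF against monolayers for unwanted activation.

Should losses persist, test unprinted cells without gel under four conditions: untreated, LAP only, light only and both. Death confined to the last condition implicates the photochemistry independently of nozzle shear.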